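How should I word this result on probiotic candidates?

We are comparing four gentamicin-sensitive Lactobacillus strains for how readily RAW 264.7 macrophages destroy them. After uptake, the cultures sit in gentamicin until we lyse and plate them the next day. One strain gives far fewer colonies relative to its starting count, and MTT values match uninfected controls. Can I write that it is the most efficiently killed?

Not yet. A strain that exits macrophages alive dies in the gentamicin and gives the same result, and MTT can overlook the few cells expelling it.

For the last two hours, replace the medium with antibiotic-free medium after two washes. Then plate all the supernatant (S) and the lysate (L) separately. If S/(S+L) is high for that strain, your claim is unsupported.

Extracellular division would exaggerate S, and turbidity can miss its onset. Take timed colony counts from each strain's macrophage-free supernatant, and shorten the drug-free period if they climb within it.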